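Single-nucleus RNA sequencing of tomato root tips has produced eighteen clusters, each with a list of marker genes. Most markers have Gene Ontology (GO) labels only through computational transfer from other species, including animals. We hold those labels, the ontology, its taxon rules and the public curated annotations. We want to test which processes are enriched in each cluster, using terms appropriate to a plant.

Build the permitted vocabulary upward from experimental annotations across green plants. The reason follows from how labels originate.

A curator attaches a term to a gene after reading an experiment, and that annotation implies the term's ancestors. Taxon rules are written separately, sometimes for broad terms defined around animals. If the two always agreed, deleting forbidden branches would be safe. However, root genes carry epidermal cell fate specification, beneath a term that has been barred from plants. Downward deletion would therefore remove a label needed for these very clusters. Deleting regulators of forbidden processes fails likewise.

Let E contain the experimentally supported terms of the whole clade, since tomato experiments sample too few functions. Let P contain terms restricted to plants, annotated or not. Because labels imply ancestors, the allowed set is

A = E ∪ P ∪ ancestors(E ∪ P).

Record what introduced each ancestor. Either a rule or an annotation can be mistaken, so inspect each disagreement. Keep true plant processes and any relevant effects on other organisms. Remove apparent predictions filed under manual codes, and recompute A.

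Valid terms will still import some animal ancestors. Following only "is a" and "part of" links, and hiding such ancestors from reports, are sensible but untested remedies.

A transferred label t outside A may be wrong only in its detail. Therefore replace it with

R(t) = {the first member of A on each upward path from t}.

Retain t, regard R(t) as hypotheses, and apply this to markers and background alike.

Finally, since E is imperfect, justify every experimental annotation lost, trace remaining animal terms, and add valid unannotated functions by hand. Conflict frequency is unmeasured, so count it in your release. Nothing in this argument proves greater accuracy, which requires testing against held-out experimental annotations.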